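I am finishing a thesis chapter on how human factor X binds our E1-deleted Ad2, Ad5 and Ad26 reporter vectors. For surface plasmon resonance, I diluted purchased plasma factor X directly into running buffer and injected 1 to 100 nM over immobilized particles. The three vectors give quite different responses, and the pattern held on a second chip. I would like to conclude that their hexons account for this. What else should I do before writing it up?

First exclude interference from factor Xa. This active enzyme can persist in purified plasma factor X, and its effect on the measurement depends on adenovirus type. A second chip would simply reproduce such an artifact. I would proceed as follows.

1. Most importantly, react freshly thawed factor X with the covalent Xa inhibitor GGACK, at 125 µM final, for 30 minutes on ice. Carry a second aliquot through without inhibitor.
2. Dialyze them in separate beakers of your calcium-containing buffer at 4°C, then determine both concentrations.
3. Verify that the inhibited aliquot does not turn over a chromogenic Xa substrate.
4. Repeat all three vectors, giving each aliquot newly immobilized particles, because any proteolytic damage would survive regeneration.
5. Take KD = koff/kon from the inhibited series, provided the reference- and blank-subtracted curves fit a 1:1 model.

The problem has been noted in practice but not quantified, so your paired aliquots will be the best guide to its importance here. Even if the pattern survives, you need hexon-specific controls, such as binding to isolated hexons, for your conclusion.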